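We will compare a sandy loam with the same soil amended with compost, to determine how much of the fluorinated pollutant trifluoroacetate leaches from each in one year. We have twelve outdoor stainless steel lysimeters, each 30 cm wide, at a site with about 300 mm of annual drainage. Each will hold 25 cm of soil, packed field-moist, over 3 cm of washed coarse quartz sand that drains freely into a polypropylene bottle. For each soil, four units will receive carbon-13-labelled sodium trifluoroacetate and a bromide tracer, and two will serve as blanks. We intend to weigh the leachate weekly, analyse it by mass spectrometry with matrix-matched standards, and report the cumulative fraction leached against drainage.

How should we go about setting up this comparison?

Trifluoroacetate arrives in rain and can be present in compost, so the amended soil may start with more of it. The carbon-13 label separates our dose from that background, and the blanks for each soil reveal any natural isotope contribution. Compost will also put more dissolved organic matter into the leachate, potentially suppressing ionization, but matrix-matched standards address that. Losses to the apparatus should be negligible, since trifluoroacetate is a small, nonvolatile anion at soil pH with little affinity for steel, quartz or polypropylene.

Free drainage through coarse sand means the bottom of the soil must become nearly saturated before water leaves. With compost consuming oxygen, that layer could become more reducing in the amended units. This would matter for a pollutant whose breakdown or binding depends strongly on oxygen, but trifluoroacetate is very persistent and weakly retained in either condition. The extra stored water should mainly delay its arrival, and bromide will register that delay, along with any rapid flow down the walls.

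We also need enough drainage to see it emerge. At a water content of around 30%, 25 cm of soil holds 75 mm, so 300 mm replaces the soil water about four times. Even if compost sorption doubled the travel time, most of the pulse should emerge within the year. Both soils may approach complete leaching, but weekly samples would still resolve their timing, since an average week yields only about 6 mm, or 0.4 litres. Compost may change evaporation and hence total drainage, which weighing the leachate and plotting against drainage already account for.

None of these concerns undermines the comparison, and we are fairly confident that four dosed units per soil will reveal any large difference in leaching through this depth. We should set up the twelve lysimeters and run the year as proposed.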